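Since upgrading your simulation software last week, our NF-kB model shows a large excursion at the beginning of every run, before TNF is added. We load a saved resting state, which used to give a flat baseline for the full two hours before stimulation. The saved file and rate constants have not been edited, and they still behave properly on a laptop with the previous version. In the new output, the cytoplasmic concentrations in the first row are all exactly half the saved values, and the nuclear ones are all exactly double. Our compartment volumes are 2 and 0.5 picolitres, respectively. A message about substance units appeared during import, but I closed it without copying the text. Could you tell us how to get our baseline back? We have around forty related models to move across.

The new version is almost certainly reading your saved concentrations as amounts. Dividing by volumes of 2 and 0.5 gives exactly the halving and doubling you see.

In a copy, declare the initial values as concentrations. For SBML, check initialConcentration versus initialAmount, along with hasOnlySubstanceUnits. Reimporting should bring back the warning, so save its text. If the loader only accepts amounts, multiply each saved value by its compartment volume.

Confirm that the first row matches and the baseline stays flat for two hours. If it starts correctly but drifts, check volume factors in the rate laws.

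Then script the conversion for all forty models, comparing baselines and stimulated responses against the laptop. Keep the old version until they all agree.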